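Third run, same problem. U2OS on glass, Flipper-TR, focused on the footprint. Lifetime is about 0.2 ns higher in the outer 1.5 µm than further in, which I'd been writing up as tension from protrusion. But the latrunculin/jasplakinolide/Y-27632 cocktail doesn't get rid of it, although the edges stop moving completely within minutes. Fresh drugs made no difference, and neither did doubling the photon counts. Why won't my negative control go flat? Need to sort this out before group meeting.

Your control is probably working, and shouldn't go flat. Membrane adhered to glass reads roughly 0.25 ns lower than free membrane, possibly through altered lipid packing. At the outline, your optical slice includes free membrane curving upward, giving a 1 to 2 µm rim without any protrusion. Check that upper membrane, about 3 µm higher, also reads above the footprint.

For group meeting, call it a peripheral lifetime increase that survives actin arrest. Then plot lifetime from the edge to 10 µm inward and subtract the arrested profile, matching cell shapes. Protrusive tension should leave a roughly linear decline beyond the rim at advancing edges, though it may be weak in slow cells. Tether forces would give independent evidence.

If top and bottom match, suspect shorter-lived endosomal signal further in. Mask puncta, then image straight after brief staining with a tighter pinhole. A shrinking gap points to contamination. Latrunculin A alone (around 1 µM, before edges retract) or poly-L-lysine can test actin structure and integrins, but an adhesion rim should survive both.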